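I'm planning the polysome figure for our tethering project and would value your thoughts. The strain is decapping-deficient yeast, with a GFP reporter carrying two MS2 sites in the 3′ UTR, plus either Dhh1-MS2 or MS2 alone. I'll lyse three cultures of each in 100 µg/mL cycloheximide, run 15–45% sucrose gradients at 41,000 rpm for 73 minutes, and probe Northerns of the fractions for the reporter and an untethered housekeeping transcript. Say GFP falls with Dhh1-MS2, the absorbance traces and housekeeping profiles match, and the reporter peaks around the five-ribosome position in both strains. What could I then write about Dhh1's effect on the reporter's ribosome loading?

The reporter's most vulnerable minutes come before it meets the cycloheximide. A yeast cell sitting in a pellet or a glucose-free wash cuts initiation within a minute or two, while ribosomes finish GFP's roughly 240 codons in under a minute. A slow harvest could therefore strip the message in both strains and erase a difference, and matching traces alone wouldn't exclude that. But it would leave a swollen 80S peak and a reporter near the monosomes. Five ribosomes on this ORF is about one per 140 nucleotides, a healthy density for growing yeast, so serious run-off is unlikely. Harvest rapidly and freeze at once, and the lysis buffer should hold the ribosomes in place from there.

A message that carries Dhh1 and cannot be decapped might also be gathered into ribosome-free aggregates that sediment like polysomes. To mislead you, though, these would have to hold much of the reporter, survive lysis and happen to peak just where the translated control does. Such particles vary widely in size and should smear, pellet or be lost in the clearing spin. That coincidence is unlikely, although release of the reporter by puromycin in high salt, using a cycloheximide-free extract, would confirm ribosome association.

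Provided the whole distributions agree, including the light fractions, you could write: "In decapping-deficient cells, tethered Dhh1 reduced GFP accumulation without detectably changing the reporter's ribosome loading, which peaked at about five ribosomes per mRNA in both strains." Show each fraction as a percentage of total reporter, alongside unfractionated reporter levels. If those levels are similar, the result argues against a simple initiation block and is consistent with repression after initiation. Stop short of saying that the initiation rate is unchanged, because loading reflects both how often ribosomes arrive and how long they stay, and slowing both together would give the same profile.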